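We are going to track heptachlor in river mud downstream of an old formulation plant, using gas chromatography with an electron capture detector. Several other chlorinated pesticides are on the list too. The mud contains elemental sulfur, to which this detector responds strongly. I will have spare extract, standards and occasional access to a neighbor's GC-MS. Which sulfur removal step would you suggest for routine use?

Give coarse copper the first trial. EPA's caution about copper powder and pesticides makes tetrabutylammonium (TBA) sulfite look like the only option, but prepared granules leave around 80–90% of heptachlor in clean solvent after overnight refrigeration. In solvent they also give fewer poor recoveries across semivolatiles generally. Don't assume the same for your other pesticides, trace concentrations or mud extracts.

Use concentrated hydrochloric acid to activate 10–40 mesh copper of at least 99.9% purity. Follow with three rinses each in ultrapure water, methanol and dichloromethane. Add roughly half a teaspoon at a time until discoloration stops, refrigerate overnight, and add more if it resumes. Dichloromethane also registers on your detector, so run a treated blank.

Spike three extract aliquots at working levels before treatment. Subtract a treated, unspiked aliquot and compare the remainder with the spike, calibrating to allow for matrix enhancement. Borrow the GC-MS to confirm that sulfur is absent at m/z 64 and 256.

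Make granules routine if the sulfur is gone and every required pesticide recovers adequately. Otherwise, try TBA sulfite on another aliquot and select the better performer.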